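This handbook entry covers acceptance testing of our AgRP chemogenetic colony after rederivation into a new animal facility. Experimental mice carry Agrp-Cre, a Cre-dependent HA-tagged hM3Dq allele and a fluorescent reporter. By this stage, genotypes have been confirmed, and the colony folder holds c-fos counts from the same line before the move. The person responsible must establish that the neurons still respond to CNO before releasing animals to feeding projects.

1. Match the stain to the allele. A Gs-DREADD in AgRP neurons can produce CREB phosphorylation and days of eating with no detectable rise in c-fos, so such lines are tested and powered on phospho-CREB. This colony carries hM3Dq, a Gq receptor that depolarizes the cells and induces c-fos. Use the standard c-fos assay.

2. Size the test from the colony folder. Those counts concern the same receptor in the same cells, so they are a fair guide. With Δ as the smallest increase you need to detect and σ as the between-animal standard deviation, allow about 16(σ/Δ)² + 1 animals per group. This provides 80% power in a two-sided test at 0.05.

3. Randomize carriers to CNO or saline, and also give CNO to reporter-positive littermates lacking the receptor. These controls separate receptor activation from injection stress and off-target drug action.

4. Work at the start of the light period with animals that have had unrestricted food. Baseline AgRP activity is low then, which makes induction easy to see.

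5. Administer 1 mg/kg CNO intraperitoneally and perfuse after two hours. The delay lets c-fos protein build up in the nucleus.

6. Process all groups together for c-fos, the reporter and HA. A shared run limits staining variation, and the HA signal confirms that the receptor is still expressed.

7. On blinded images, record the percentage of reporter-labelled neurons that contain c-fos. Enter one value per animal, because sections from a single brain are not independent.

8. Release the colony when treated carriers clearly exceed both controls, normally by tens of percentage points. Do not demand a phospho-CREB increase, since Gq can work without a detectable one. Flat c-fos in this line is a real warning, so hold the animals and recheck the genotype, drug and antibody.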